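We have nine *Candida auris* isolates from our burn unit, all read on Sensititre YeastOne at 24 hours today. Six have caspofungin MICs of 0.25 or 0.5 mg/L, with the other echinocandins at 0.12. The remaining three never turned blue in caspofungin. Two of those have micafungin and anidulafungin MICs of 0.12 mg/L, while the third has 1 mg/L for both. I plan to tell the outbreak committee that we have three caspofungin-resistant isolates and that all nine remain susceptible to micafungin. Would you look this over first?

I would revise both statements. Your three unchanged rows may have different explanations, since the indicator goes pink with resistant mutants and also with wild types that are inhibited but still metabolizing.

1. Reread those three rows now, while the plates are at their reading time. Using a magnifying mirror, find the lowest caspofungin concentration with roughly half the growth of the drug-free well, whatever its color. Record it as a growth-based MIC, and report off-scale only where there is no such well.
2. Leave the other six caspofungin results and all micafungin and anidulafungin results as read by color. Growth reading of those two drugs can hide resistance.
3. Send the isolate with MICs of 1 mg/L for *FKS1* sequencing, whatever the reread shows. Anything above 0.25 mg/L for either drug is suspicious, and mutants often fall below the tentative 4 mg/L breakpoint.

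For now, tell the committee you have one suspected mutant and two probable wild types awaiting rereading. The screening cutoff rests on thin evidence and growth reading is off-label, so confirm all three by sequencing and reference microdilution if you haven't validated this locally.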